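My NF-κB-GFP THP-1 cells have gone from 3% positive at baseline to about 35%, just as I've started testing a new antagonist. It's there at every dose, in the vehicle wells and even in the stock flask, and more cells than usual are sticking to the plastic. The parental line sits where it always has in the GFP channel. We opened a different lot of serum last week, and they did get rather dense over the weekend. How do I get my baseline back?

Your cells are most likely really activated, and my first suspect is endotoxin or another stimulant in the new serum. The extra sticking fits, and the positive stock flask clears your antagonist. I'd thaw an early vial into the old lot, if you have any, and work through these causes meanwhile.

1. To test the serum, split the current cells into old and new lots, and do the same with the fresh thaw once it recovers. GFP rising overnight in fresh cells only in the new lot settles it. Replace it with a low-endotoxin lot, since heat inactivation won't remove endotoxin.
2. Overgrowth can also stress and activate THP-1 cells. Keep them between 0.2 and 0.8 million per ml. If crowding was responsible, the baseline should fall in both sera over two or three passages, as GFP takes days to clear.
3. Mycoplasma activates NF-κB through TLR2, so test the flask now and discard it if positive. If fresh cells light up in both sera, replace the medium and supplements too.

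If the old culture stays high or sticky after a week, abandon it. Restart the antagonist work once you're near 3% with a normal TNF or LPS response, and repeat the affected runs, because prior stimulation can blunt responses. When a serum lot passes, reserve enough for the whole project.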